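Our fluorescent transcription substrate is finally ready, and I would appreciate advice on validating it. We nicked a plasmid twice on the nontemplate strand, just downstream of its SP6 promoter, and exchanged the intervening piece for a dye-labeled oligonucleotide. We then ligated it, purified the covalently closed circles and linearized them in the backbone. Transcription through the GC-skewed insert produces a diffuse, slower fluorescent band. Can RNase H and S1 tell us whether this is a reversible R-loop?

Yes, and the standard comparison should work. The detail worth checking is whether your labeling procedure left a nick behind the advancing polymerase. An R-loop starting at an open nontemplate nick can release a flap that pairs with itself. In that situation, RNase H may expose a single-stranded stretch of template and make S1 cleavage stronger.

You sealed the nicks and selected closed circles, which excludes molecules with an unligated junction. The labeled strand is continuous through the insert, so you can expect it to reanneal when the RNA is digested.

Proceed as follows.

1. Transcribe one batch of labeled substrate, and incubate another without nucleotides. Process the unlabeled parent plasmid alongside them to reveal any effect of the dye.
2. Find an S1 concentration that leaves the untranscribed, labeled DNA almost entirely full length. A bulky label can disturb local pairing, so titrate on the actual substrate.
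3. Give each batch four treatments: buffer only, RNase H only, S1 only, and RNase H followed by S1. Match the buffers and incubation times.
4. Set aside portions of the first two treatments for an S9.6 antibody supershift.
5. Quench the remaining material with EDTA, remove protein and separate it on a native gel. Scan the dye before staining for total DNA.
6. In each lane, divide the signal in the slow band by the total signal, and subtract the corresponding untranscribed background.

A reversible R-loop will appear only after transcription and will be susceptible to S1. RNase H should move its fluorescence back into the normal linear band, remove the antibody supershift and bring S1 sensitivity down to background. If some slow material remains and still binds the antibody, extend the RNase H digestion or use fresh enzyme. Similar behavior in the labeled and parent plasmids would support using the fluorescent substrate in your next experiments.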